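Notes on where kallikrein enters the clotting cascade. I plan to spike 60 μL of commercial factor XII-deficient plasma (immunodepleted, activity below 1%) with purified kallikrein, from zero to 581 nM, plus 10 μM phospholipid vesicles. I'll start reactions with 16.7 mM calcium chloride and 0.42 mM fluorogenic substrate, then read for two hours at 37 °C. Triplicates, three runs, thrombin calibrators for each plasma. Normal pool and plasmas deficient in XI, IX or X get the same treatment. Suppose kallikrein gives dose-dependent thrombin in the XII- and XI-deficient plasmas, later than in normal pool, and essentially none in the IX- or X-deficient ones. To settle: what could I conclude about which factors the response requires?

Activity below 1% still allows a few nanomolar factor XII, which this much kallikrein could activate. Could the conventional route explain the thrombin? That route runs through factor XI, so removing XI should largely abolish the response. Yet XI-deficient plasma responds too, whereas IX-deficient plasma does not, making trace XII an unlikely explanation.

I could conclude that the response requires factors IX and X but can proceed without XII or XI. The earlier thrombin in normal pool fits extra amplification through those two factors. Kallikrein therefore appears to enter at factor IX, bypassing XI, with no appreciable direct activation of X or prothrombin under these conditions.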